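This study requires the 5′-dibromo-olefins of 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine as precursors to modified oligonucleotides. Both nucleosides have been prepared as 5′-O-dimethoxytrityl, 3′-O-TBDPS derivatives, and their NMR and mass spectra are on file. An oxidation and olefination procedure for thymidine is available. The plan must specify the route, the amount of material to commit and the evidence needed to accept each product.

**Governing decision.** Both substrates will be benzoylated at N3 before the 5′-hydroxyl is released. Applied directly, the thymidine procedure can consume these uridines in a polar product that resists further heating or time. Reaction between uracil and the aldehyde is the suspected cause, but the byproduct's structure is not established.

**Material.** We will assume that about half survives oxidation and olefination, and about 35% survives the full route. Target moles will be divided by 0.35, with extra set aside to pilot each substrate.

**Sequence and checks.**

1. The tritylated nucleoside will be stirred in pyridine with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) at room temperature for 3–4 hours, then worked up. Retaining the trityl prevents 5′-esterification.
2. A one-hour treatment with 3% trichloroacetic acid in dichloromethane and triethylsilane (3 equivalents) will release the alcohol. Bicarbonate washing and chromatography will follow.
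3. Material will advance only if NMR shows no imide NH and a benzoyl carbonyl near 168–170 ppm.
4. Oxidation will use IBX (2.5 equivalents) in acetonitrile for two hours in a shielded 85 °C bath. The mixture will be chilled and filtered, and the filtrate coevaporated with dry acetonitrile.
5. CBr₄ (2 equivalents) and PPh₃ (4 equivalents) will be combined in dichloromethane at 0 °C for 30 minutes. Dropwise addition of crude aldehyde will precede two hours at room temperature.
6. Isolation will consist of aqueous workup, precipitation of phosphine oxide in cold ether, and chromatography with hexane and ethyl acetate.

**Acceptance.** Each product must show a vinyl doublet near 6.25 ppm (J ≈ 9 Hz) in CDCl₃ and a 1:2:1 dibromide mass pattern. A predominantly polar pilot will prompt a check for benzoyl loss before any conditions are changed. Accepted material will keep its benzoyl until the final ammonia treatment of the oligonucleotide.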